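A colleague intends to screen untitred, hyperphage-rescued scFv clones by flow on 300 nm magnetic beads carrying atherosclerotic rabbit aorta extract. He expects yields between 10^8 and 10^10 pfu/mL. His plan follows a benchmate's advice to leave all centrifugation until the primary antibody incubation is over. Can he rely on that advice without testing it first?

Yes, for background he can. With these beads and titres, that order keeps nonspecific fluorescence low and even, whereas an earlier spin lets abundant phage mimic binding. He needs no pilot comparison. Its effect on detecting weak binders is unproven, and the plate still needs a known binder and the scFv-free controls at 10^8, 10^9 and 10^10 pfu/mL that set his cutoff. He should go ahead, adding 1 µg/mL anti-pVIII to the unspun mixture for one hour at room temperature, then spinning and washing once in PBS before the secondary.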